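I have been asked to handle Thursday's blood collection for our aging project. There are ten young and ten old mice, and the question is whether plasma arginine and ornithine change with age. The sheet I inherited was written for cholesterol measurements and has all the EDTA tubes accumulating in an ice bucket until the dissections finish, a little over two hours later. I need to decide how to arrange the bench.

I can't reuse that schedule. Two hours as whole blood on ice can push arginine under 20 µM and ornithine over 150 µM, even after a clean draw, probably because arginase keeps working. I could mistake waiting time for aging.

I'll put the centrifuge beside me and have a partner spin each tube immediately, remove the plasma, and quick-freeze it for storage at −80°C. We'll log draw and freezing times. The evidence for this loss is preliminary, but before allowing any wait, I'd compare held and immediately spun halves of the same draws.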